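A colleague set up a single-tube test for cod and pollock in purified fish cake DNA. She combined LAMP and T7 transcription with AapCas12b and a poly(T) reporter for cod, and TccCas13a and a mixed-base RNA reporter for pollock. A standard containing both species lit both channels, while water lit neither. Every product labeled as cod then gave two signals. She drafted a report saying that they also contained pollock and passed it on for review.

The report needs one more control, which is abundant pure cod DNA in the complete mixture. Once cod activates AapCas12b, that enzyme can cut the mixed-base RNA reporter as well as the DNA reporter. Water cannot expose this because the enzyme stays inactive, and the combined standard should light both channels anyway. Experience varies between laboratories, so she must check her own mixture.

If cod alone leaves the RNA channel at the no-target baseline, she can keep the design. If it lights, she should repeat without Cas13a. A signal that persists and requires activated Cas12b points to reporter cleavage rather than pollock contamination. Fresh reagents will not cure it, and BrCas12b also cuts RNA.

She should then detect pollock with HheCas13a and a poly(U) reporter, which AapCas12b spares. HheCas13a does not always work in one pot, so she must screen primers and guides and verify its signal first. TccCas13a would be suitable only for an internal control. Before retesting the products, she should run no target, each species alone and both together.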